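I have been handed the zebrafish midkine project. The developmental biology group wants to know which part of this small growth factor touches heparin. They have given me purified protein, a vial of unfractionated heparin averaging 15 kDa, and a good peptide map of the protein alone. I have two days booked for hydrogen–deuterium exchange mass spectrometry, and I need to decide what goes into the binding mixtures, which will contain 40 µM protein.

I should begin with five proteins per heparin chain, with a 2:1 mixture and free protein beside it. Heparin in mg/mL is protein in µM times chain mass in kDa, divided by 1000 times the ratio, so I need 0.12 and 0.30 mg/mL.

My habit is to saturate, but these chains can collect several proteins and perhaps aggregate them. Even equimolar heparin could make everything look protected and cost me peptides.

First I'll confirm binding by size exclusion in the labeling buffer, since salt weakens it. Then I'll pilot all three samples with deuterium, including 30 seconds or less, because a partial footprint may fade later. After comparing coverage, envelopes and uptake, I'll keep the least heparin that protects a limited region reproducibly. Global protection means I go lower, and no change means I edge upward.

Labs have had mixed results with this, so my pilot must decide the ratio. I can't exclude unchanged regions as contacts, and I'll check candidates for positive surface charge before suggesting mutations to confirm them.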